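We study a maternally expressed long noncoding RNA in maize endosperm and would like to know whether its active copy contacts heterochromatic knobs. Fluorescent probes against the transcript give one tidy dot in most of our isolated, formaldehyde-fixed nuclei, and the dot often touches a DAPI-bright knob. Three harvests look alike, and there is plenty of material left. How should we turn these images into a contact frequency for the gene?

A dot forms wherever enough target RNA gathers. That may be at the gene, or it may be where released transcripts accumulate. Both can look sharp and recur in every harvest, so your images currently show only RNA touching knobs. To say anything about the gene, you must see RNA and DNA in the same nucleus.

1. Hybridize a biotinylated probe to undenatured nuclei with their 3D shape preserved. Develop with tyramide so the signal withstands denaturation. Include an RNase control and, ideally, a transcript known to remain at its locus.
2. Briefly permeabilize again, denature, and hybridize a differently coloured DNA probe for the locus.
3. Collect confocal stacks and score nuclei with all copies visible. Endosperm is triploid, so expect two maternal copies and one paternal copy.
4. Calculate d = √(Δx² + Δy² + Δz²), in micrometres, from each dot's centre to the nearest locus centre.
5. Choose a cutoff from your resolution. Three z-steps of 0.28 µm suggest about 1 µm. Confirm that the control transcript falls inside it.
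6. Report the distribution of d and the fraction of dots at a locus. Tally nuclei with several dots separately. Dots at separate loci suggest several active copies, while distant extras or beaded trails suggest released RNA.
7. If dots consistently adjoin a locus, use them to pick out active copies, and score knob contacts from the DNA signals.
8. If many are distant, give up this tag. Assigning dots to the nearest copy would be guessing their source. Try a validated transcript from a tightly linked gene whose imprinting is independently established.

The choice between the last two steps matters most, because a poor tag can misplace the gene in most nuclei. Evidence on displacement is too limited to predict how your transcript behaves, or to supply a correction for your existing images.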